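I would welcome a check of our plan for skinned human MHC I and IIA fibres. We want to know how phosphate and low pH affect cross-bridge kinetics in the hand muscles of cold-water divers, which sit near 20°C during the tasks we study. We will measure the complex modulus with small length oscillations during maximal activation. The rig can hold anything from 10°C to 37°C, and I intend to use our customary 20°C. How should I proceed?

Set the bath to 20°C as planned, and verify it beside the fibre. Cool testing misleads when it stands in for body temperature merely to spare fast fibres. They generally tolerate three minutes at 37°C given fixed ends, a first activation at 15°C and tiny oscillations, and their metabolite responses can change direction with temperature. Your divers' muscles actually work near 20°C, so there is no mismatch. Randomise solution order, check tension around each sweep, reject poor fits or losses above 10%, and compare rates within each fibre type.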